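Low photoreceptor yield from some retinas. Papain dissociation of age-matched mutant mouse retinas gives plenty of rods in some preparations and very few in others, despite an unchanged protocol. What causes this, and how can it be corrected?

Most likely, some retinas have few rods left before you start. Mutants of the same age can differ widely because of cage lighting, genetic background or zygosity, and during rapid degeneration even two days matter. The other main possibilities are variable papain activity and loss of fragile rods during handling.

To separate these, fix one eye from each mouse for outer nuclear layer counts and dissociate the other, with a wild-type retina alongside. Avoid pooling, and count cells after trituration and again after washing.

If poor yields track thin fellow retinas, the protocol is fine. Confirm genotypes and birth dates, compare parentage and rack position, and house the cages under the same lighting. Harvesting earlier or selecting animals by OCT is the most direct fix, although selection biases your sample toward milder disease.

If the wild type also fails and tissue pieces persist, suspect the enzyme. Make it fresh at about 20 U/ml with 1 mM cysteine and 0.5 mM EDTA, and activate it at 37°C for 15 to 30 minutes. Try digestions of 10, 20 and 30 minutes, since thin mutant retinas often need less time.

If the fellow retina is well preserved but you see debris or stringy clumps, rods are probably lysing and their DNA is trapping the survivors. Shorten the digestion, include DNase I at about 100 U/ml, stop with ovomucoid, and triturate gently five to ten times with a wide tip, without bubbles. If cells instead disappear during washing, use BSA-coated tubes, spin at about 300 g for five minutes, and check the supernatant before discarding it.

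Check your counting too, because rods are tiny, usually lose their outer segments, and are easily gated out as debris. A nuclear stain helps, and papain-sensitive surface markers should be validated before you rely on them. If recovery remains poor and you only need expression profiles, nuclei from snap-frozen retina are a good fallback.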